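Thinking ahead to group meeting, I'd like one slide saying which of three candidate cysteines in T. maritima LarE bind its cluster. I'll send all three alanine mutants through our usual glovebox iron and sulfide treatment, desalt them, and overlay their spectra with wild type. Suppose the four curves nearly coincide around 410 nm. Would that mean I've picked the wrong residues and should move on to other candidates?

A slide saying "none of these binds the cluster" could throw out three real ligands. Overlapping curves are exactly what LarE's single-ligand mutants give after reconstitution. Probably the treatment fills underoccupied sites, though some colour could be nonspecific iron-sulfur material.

The overlay I most need comes before the glovebox. I'll purify all four proteins alike, give them equal time in air, and take A410/A280 at once at 100 μM. A ligand mutant should come in at around half of wild type. That wouldn't be proof, but it would be a good reason to stay with these residues. The spectra after parallel reconstitution can go beside it.

Then I need activities from samples kept anoxic, with a no-enzyme blank and a wild-type titration to handle the coupled assay's nonlinearity. I expect about two-thirds of the signal from each single, so I mustn't label any of them an inactive control.

If they are active, I'll keep my candidates, combine the mutations in pairs and all together, and look for progressive loss. The triple will be my proposed control, with its folding and reconstituted absorbance checked.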